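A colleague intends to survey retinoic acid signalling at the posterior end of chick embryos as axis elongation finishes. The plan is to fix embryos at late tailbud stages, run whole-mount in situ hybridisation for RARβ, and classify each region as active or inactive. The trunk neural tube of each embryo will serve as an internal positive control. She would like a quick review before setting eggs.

The weak point is the "inactive" category. RARβ is faint in the late chick tailbud despite ongoing retinoic acid signalling, so this scheme is liable to put responding tissue in the wrong class. Her control would not catch the error. A well-stained trunk proves that the probe works, but does not show that the gene is a sensitive reporter further back.

She should make Crabp2 her tailbud probe. This second target gives a clear pattern from HH19 to HH26, including the mesoderm progenitors. In treatments starting at HH19-22, added retinoic acid strengthens the stain, while blocking synthesis or receptors reduces it in most specimens. She should describe where it appears, since its darkness is no measure of concentration.

For any other region with little RARβ, she should culture matched explants with vehicle or RAR and RXR antagonists and stain them together for Crabp2. A drop under blockade shows active signalling.

I recommend proceeding with RARβ for the trunk neural tube and Crabp2 for the tailbud.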